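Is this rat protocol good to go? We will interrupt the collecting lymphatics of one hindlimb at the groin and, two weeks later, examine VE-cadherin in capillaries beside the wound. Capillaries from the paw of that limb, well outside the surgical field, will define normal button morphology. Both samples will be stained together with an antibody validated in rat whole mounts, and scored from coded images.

Antibody cross-reactivity is the usual worry in rats, but your validation covers it. I'm more interested in the fact that your baseline sits upstream of the lesion. Distance offers little protection to tissue whose outflow passes through the damaged spot.

Paw lymph travels up the limb toward the collectors you will interrupt. If paw buttons change as well, your comparison could understate the wound's abnormality, or pass off disordered junctions as normal rat anatomy.

Untouched capillaries cannot be assumed normal once their collectors are disrupted. In young mouse ears, genetic damage to collectors disorganizes buttons in untargeted capillaries within a fortnight and with no other provocation, probably through reduced drainage. Whether rat surgery does this needs checking.

Add sham-operated littermates and sample the same two sites in them. Derive normal button length, spacing and orientation from those animals, site by site, and treat the paw of the interrupted limb as experimental tissue. Inject tracer into the paw to learn whether its drainage is impaired, and compare its buttons with sham paws to learn whether the changes reach that far.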